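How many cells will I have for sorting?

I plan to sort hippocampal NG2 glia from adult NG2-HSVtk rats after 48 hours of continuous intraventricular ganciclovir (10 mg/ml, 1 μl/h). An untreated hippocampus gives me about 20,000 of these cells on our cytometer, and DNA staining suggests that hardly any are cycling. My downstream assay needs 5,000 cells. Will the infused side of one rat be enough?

Almost certainly not. Budget for fewer than 200 cells.

Concentration × flow × 24 puts you at 240 μg daily, which should remove around 85% of hippocampal NG2 glia by the first day and more than 99% by the second. Multiply your usual yield by the fraction left. Assuming equal recovery, that gives about 20,000 × 0.15 = 3,000 cells at 24 hours and under 20,000 × 0.01 = 200 at 48.

Your DNA profile makes a larger harvest look plausible because the drug targets dividing cells. But it describes undisturbed tissue. Once some glia die, their neighbors start dividing to fill the gaps, apparently quickly enough that nearly all become susceptible in two days.

Collect within the first day instead, and be ready to pool animals because early yields vary widely. Not every lab sees the same depletion, so run a pilot before booking the sorter. Include sections stained for both NG2 and Olig2, since pericytes and debris can fill an NG2-only gate even when the glia are gone.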